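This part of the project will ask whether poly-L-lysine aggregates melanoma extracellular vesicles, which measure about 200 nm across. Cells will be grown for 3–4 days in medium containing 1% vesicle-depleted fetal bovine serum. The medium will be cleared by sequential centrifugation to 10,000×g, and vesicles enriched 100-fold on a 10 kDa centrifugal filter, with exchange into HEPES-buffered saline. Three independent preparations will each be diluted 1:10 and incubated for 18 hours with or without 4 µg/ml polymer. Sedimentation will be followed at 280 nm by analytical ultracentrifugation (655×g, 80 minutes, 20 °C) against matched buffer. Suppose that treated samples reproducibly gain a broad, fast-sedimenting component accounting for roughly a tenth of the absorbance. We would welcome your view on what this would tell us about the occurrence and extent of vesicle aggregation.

I first need to know what the filter keeps. A 10 kDa membrane retains albumin and most secreted proteins, and buffer exchange will not remove them. Medium with 1% serum holds roughly 0.4 mg/ml protein, so concentrating 100-fold and diluting tenfold leaves up to about 4 mg/ml. That gives an absorbance of around 2–3 per centimetre, near the useful optical limit, while vesicle protein is probably only micrograms to tens of micrograms per millilitre.

Next I ask what else the polymer does. It binds anionic proteins and nucleic acids, which could consume it or form particles themselves. Could those supply a tenth of the signal? By true absorption alone, 4 µg/ml polymer would have to collect roughly a hundred times its mass, which seems unlikely. But large complexes also scatter strongly at 280 nm, so much less material could suffice. Clumping changes the vesicles' scattering too, so absorbance fractions are not mass fractions.

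The spin itself looks suitable. I estimate that single vesicles would move several millimetres and aggregates faster, while free protein stays put.

I would conclude that poly-L-lysine creates fast-sedimenting material. Vesicle aggregation is plausible, but this would not establish it, and it would not mean that a tenth of the vesicles aggregated, since nearly all of them or very few could be involved. I would purify the vesicles by size exclusion and repeat, testing the protein fractions and identically processed unconditioned medium with polymer too. Loss of the single-vesicle boundary, with vesicle markers moving into the fast fraction, would then show the extent.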